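How can a cell extract look normal when the cells are not? Kidney cells lacking the protein Rac1 overactivate RhoA, a regulator of contraction, just before they divide. Grind up an ordinary culture, and cells at every other stage drown out that excess. It appears when you collect the stages separately. Averaging across phases can erase what happens in one of them.

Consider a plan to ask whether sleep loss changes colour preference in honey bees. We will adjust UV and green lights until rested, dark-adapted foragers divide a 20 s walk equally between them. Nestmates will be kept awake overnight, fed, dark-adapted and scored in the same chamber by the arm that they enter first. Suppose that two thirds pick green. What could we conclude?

Our baseline averages over a whole trial, while our test samples its beginning, and an even average says little about any one phase. The 20 s total corresponds to the mixed culture, and the first entry to the brief stage before division. With bees, however, the later phase actually reverses the earlier one. Green leads at first, and UV overtakes after roughly ten seconds, probably because bees that reach it seldom leave. We would be blaming sleep loss for something that rested bees do too.

Matching on time tends to dim the light that holds animals longer until it loses the first choice, and time-matched UV gets only about a third of first entries. So this result would not show an effect of sleep. Calibrate on the readout and window that you will use: fit rested bees' first choices against log intensity ratio, locate 0.5, and check whether fresh bees reproduce it. Then run rested and sleepless groups together, compare their first choices directly, and plot the fraction in each arm every second for both.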